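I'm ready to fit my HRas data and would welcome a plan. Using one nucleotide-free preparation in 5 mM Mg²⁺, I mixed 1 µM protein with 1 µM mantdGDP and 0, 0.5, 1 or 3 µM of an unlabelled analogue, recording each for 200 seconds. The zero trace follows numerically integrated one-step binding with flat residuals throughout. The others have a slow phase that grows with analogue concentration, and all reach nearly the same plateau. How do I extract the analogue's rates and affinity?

The ordinary model with two binding reactions is right for these data. It misleads when part of the protein starts out unable to bind and converts slowly, since that rise gets counted as competitor release. Such conversion would also appear without analogue. Your zero trace covers the same time with the same preparation and is fully described by one-step binding, so you can read the slow phase as replacement.

Set up R + M ⇌ RM for the probe and R + C ⇌ RC for the analogue, with all the protein initially available as R. Start both on-rates at 5 µM⁻¹ s⁻¹ and let them vary, along with the analogue's off-rate. Keep the probe's off-rate at about 10⁻⁴ s⁻¹, because 200 seconds is too short to define it.

Integrate numerically and fit the four traces at once, using signal = offset + scale × [RM]. Make sure a single set of constants describes them all. Then report the analogue's kon and koff, and divide koff by kon for its Kd.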